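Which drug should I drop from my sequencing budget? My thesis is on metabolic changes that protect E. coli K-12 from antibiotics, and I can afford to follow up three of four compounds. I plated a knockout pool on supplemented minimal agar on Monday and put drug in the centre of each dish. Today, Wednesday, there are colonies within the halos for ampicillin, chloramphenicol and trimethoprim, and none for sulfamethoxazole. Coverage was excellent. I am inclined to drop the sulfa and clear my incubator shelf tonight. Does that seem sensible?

Leave the sulfamethoxazole dishes at 37 °C and decide next Monday. Sulfonamide-resistant knockouts can stay invisible for days after colonies have appeared with other drugs, because they remain partly inhibited inside the halo. Good coverage puts the mutants on the plate but cannot make them grow faster. Dropping this drug now could cost you the very metabolic hits you want, such as deletions of enzymes that divert folate intermediates.

Photograph today and write "inconclusive". Bag the dishes loosely against drying and count on day seven. You also need parent-only dishes of the same age at scoring, since late colonies can reflect spontaneous mutation or fading inhibition. If you have none, start a fresh matched set.

Base the budget on each drug's excess over its control at the appropriate endpoint. When you sequence, require two separate colonies per gene, and allow a full week for sulfonamide retests too.

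Seven days is a practical figure and the minimum is unknown, so daily counts are worthwhile. A halo still empty then means only that this assay detected nothing.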